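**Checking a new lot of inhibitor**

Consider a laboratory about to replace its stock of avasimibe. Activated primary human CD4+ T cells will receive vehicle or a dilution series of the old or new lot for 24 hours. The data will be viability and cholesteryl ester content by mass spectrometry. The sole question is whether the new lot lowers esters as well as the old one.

The controls an inhibitor needs depend on the claim being made. In activated human CD4+ T cells, avasimibe suppresses glucosylceramide synthase as well as the esterifying enzyme SOAT, and plasma membrane hexosylceramide falls while ceramide rises. This matters when a change in cell behaviour is to be attributed to esterification. Such a claim calls for measuring both sphingolipids and comparing the drug with pactimibe and eliglustat.

A lot comparison asks only whether esters fall, and that is measured directly. The answer holds whatever else the drug does, so the ordinary vehicle-controlled design is sufficient.

Split each donor's cells across both dilution series, keeping the solvent concentration constant. Add an internal standard before extraction, normalise ester content to cell number, and express each value as a fraction of that donor's vehicle value. Compare the two dose-response curves over the range in which the cells remain healthy. If they agree within the laboratory's preset tolerance, put the new lot into use.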